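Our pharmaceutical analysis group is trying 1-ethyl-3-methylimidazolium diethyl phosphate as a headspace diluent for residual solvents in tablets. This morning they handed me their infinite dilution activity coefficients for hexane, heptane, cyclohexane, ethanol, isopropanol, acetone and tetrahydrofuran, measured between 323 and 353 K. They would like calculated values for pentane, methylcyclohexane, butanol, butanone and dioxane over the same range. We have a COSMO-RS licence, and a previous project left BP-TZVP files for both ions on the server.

Reusing those files for everything would be quick, but in diethyl phosphates BP-TZVP tends to put hydrocarbons well below experiment and alcohols around threefold above it. Moving everything to BP-TZVPD-FINE could help the oxygenated solvents while inflating alkanes by an order of magnitude. For hydrocarbons, the inexpensive BP-SVP-AM1 is usually nearest, although still low. I need a separate decision for each family.

That pattern belongs to pyrrolidinium and morpholinium salts, and laboratories do not all agree on it. For our imidazolium salt it is only a starting assumption, which I will test as follows.

1. I will provisionally assign pentane and methylcyclohexane to BP-SVP-AM1, and butanol, butanone and dioxane to FINE.

2. I will prepare all the solutes and both ions at all three levels, matching the files to each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points, so the old ion files cannot serve there.

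3. I will enter the ions as separate components and halve γ∞ to reach the experimental ion-pair basis, after checking that the software has not done so. A slip here could hand the win to the wrong level.

4. For every measured point I will calculate d = ln(predicted/measured). Within each family, mean(d) gives the bias, and the smallest √mean(d²) picks the level. This is the deciding step. Percentage errors would flatter low predictions, which can never miss by more than 100%, and a correct ranking could hide a tenfold offset.

5. I will compare calculated and measured slopes of ln γ∞ against 1/T, since even the sign can be wrong and the analysts will vary the oven temperature.

6. I will deliver measurements wherever we have them and label each prediction with its level and family bias. The analysts should check that their sensitivity survives an error of about twofold, or more if our residuals call for it.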